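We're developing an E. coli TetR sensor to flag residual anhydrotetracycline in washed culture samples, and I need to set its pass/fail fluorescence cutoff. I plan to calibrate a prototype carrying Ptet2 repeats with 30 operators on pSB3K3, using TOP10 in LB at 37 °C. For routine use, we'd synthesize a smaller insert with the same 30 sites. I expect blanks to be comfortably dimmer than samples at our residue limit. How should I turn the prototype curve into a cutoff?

Settle the final insert first, and take the cutoff from that strain. Trimming promoters down to bare operators makes a stronger TetR decoy even though you still have 30 sites. Expect more fluorescence without inducer, so a cutoff borrowed from the prototype could fail clean samples. You cannot rely on a fixed factor to correct it.

1. Use bare operators for the new insert, with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. Adopt that whole layout, since merely inactivating the promoters may not strengthen the decoy.

2. Make several lengths, such as 5, 10, 20 and 30 operators, and include empty pSB3K3, which can itself affect output and growth. Sites per cell equal repeats × operators per repeat × copy number, so your longest supplies about 300 at ten copies.

3. Measure replicate dose-responses with standards prepared in your sample liquid. Include blanks and standards at the residue limit.

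4. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with I the inducer concentration, αk the leak, k the amplitude, K the midpoint and n the steepness. Leave K unreported for any nearly flat curve.

5. Pick the shortest array that clearly separates blanks from the limit. The midpoint drops over the first few dozen repeats, but may not keep dropping. Meanwhile, leak rises and fold induction falls, and a few hundred sites can flatten the response.

6. Verify the array by digest after passaging, because repeats are occasionally lost. Inspect single-cell variation too, as TetR decoys generally increase noise.

7. Evaluate the chosen strain's fitted curve at your residue limit. Place the cutoff far enough below that value to catch the spread of replicate limit standards, while staying above the blanks.

Use that cutoff for routine testing, and fail any sample that exceeds it.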